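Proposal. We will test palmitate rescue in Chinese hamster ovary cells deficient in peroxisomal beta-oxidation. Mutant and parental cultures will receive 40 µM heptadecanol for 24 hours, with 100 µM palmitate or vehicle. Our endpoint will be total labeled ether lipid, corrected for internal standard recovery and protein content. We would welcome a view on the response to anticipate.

Review. Unequal growth might seem the main threat, but the protein correction accounts for differing amounts of material.

My concern is that the endpoint pools quantities that need not move together, so a sluggish one can mask a responsive one. Movement researchers face this when they fit early learning and later steady performance together, and obtain a correction rate too low for the steady phase.

Your pool contains ether phosphatidylethanolamine (PE) and phosphatidylcholine (PC). I suspect that PC will restrain the total's fold increase, leading you to report poor rescue despite good PE recovery.

In HeLa mutants, palmitate restores ether PE labeling almost completely while ether PC does not respond. It also markedly lowers labeled ether PC in wild type, which shifts the reference. Whether hamster cells do so needs checking.

Please specify separate endpoints, PE(O-39:7) as primary and PC(O-37:4) as secondary, and confirm in a pilot that both are abundant and build up over time. Use a standard for each class and subtract matched controls without heptadecanol. Define rescue as an increase in the mutant's PE marker, and compare the resulting level with parental cells both with and without palmitate.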